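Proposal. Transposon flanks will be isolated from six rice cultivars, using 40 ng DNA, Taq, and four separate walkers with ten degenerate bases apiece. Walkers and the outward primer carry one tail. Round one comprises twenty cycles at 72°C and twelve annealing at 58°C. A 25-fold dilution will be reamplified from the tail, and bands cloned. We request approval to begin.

Review. Apart from linear enrichment of the target, this design's main protection against unwanted products is probably that they need an inefficient reaction to occur twice, while wanted ones need it once. A barrier of that sort weakens with every additional attempt.

Twelve permissive cycles give walkers repeated chances to prime on one another's products. The tail primer will then amplify these alongside junctions, and the applicants risk cloning unrelated DNA as insertion sites.

Please cut the 58°C stage to between one and three cycles, and never exceed five. So restricted, the method gives true junction bands even in repetitive maize DNA, probably because double walker events remain scarce. I would expect this in rice too, without nesting, but it needs verifying. For each cultivar, reamplify first rounds made with each primer alone and with both. Proceed to cloning when discrete bands require both, and confirm that the element's sequence runs on beyond the primer.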